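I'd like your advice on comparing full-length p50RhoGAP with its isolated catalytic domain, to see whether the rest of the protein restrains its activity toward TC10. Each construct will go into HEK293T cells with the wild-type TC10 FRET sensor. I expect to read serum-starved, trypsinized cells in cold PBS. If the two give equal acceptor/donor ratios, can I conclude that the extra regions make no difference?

No, because that preparation already leaves the TC10 sensor at baseline in HEK293T cells. Neither construct could lower it, so they would tie whatever their strengths. Fixed, attached cells start nearly fully active, giving a difference room to appear.

Grow the cells on poly-L-lysine and keep their serum. Forty-eight hours after transfection, fix them in their wells for 15 minutes using 1.0% formaldehyde in PBS, rinse twice with PBS and read right away. Compare the constructs by how far each pulls the ratio below sensor-only wells.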